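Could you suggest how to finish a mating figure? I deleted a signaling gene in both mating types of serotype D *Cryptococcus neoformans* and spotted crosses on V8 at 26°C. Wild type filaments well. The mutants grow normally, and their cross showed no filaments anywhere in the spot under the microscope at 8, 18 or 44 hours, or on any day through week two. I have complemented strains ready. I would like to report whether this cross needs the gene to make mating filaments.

Ordinary spots will do for this figure.

They can mislead when a mutant makes a reduced fringe and is scored only after several days. A strain without a repressor may filament by about 8 hours and later look weaker than wild type. That behavior has limited support and is not seen consistently across labs, so anyone with a thin fringe should check onset and the sparse interior of a diluted mixture spread on a V8 slide.

Your cross, however, made no filaments at any location, early or late. There is no early burst for a late photograph to misrepresent, and spots are adequate for detecting complete failure. I would proceed as follows.

1. Grow fresh wild-type, deletion and complemented cultures under the same conditions, and adjust them to the same cell concentration.
2. Combine compatible partners one to one for each genotype. Spot equal volumes on a single batch of V8, with the unmixed parents nearby as controls.
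3. Put a wild-type cross on every plate, so that a bad plate cannot pass for a sterile mutant.
4. Incubate at 26°C with the lighting you used before, and keep the agar from drying.
5. Inspect the spots over the same two weeks. Photograph all genotypes at the same age and magnification, scoring filaments as present or absent.
6. Repeat from independent cultures, ideally including a separately obtained deletion isolate.

If the wild-type and complemented crosses filament while the deletion cross stays smooth, state that the gene is required for mating filamentation under these conditions. Mention in the legend that both partners lacked the gene, that growth was normal, and that the early inspections were also negative. The result does not identify which stage fails, so avoid attributing it specifically to pheromone sensing or cell fusion. You do not need spread slides or a transcript time course for the claim you want to make.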